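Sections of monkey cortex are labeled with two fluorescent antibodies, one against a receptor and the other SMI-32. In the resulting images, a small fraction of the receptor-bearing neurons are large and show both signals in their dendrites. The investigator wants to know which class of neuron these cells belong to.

The usual reading calls them pyramidal because most SMI-32 cells are, but that ignores selection by the receptor. Double-labeled cells equal receptor-bearing SMI-32 pyramids plus receptor-bearing SMI-32 multipolar cells, which are probably interneurons. If pyramids lack the receptor, the second term supplies everything, however rare it is. Its frequency is unmeasured, so separate the terms yourself. Trace each cell, requiring a pyramidal soma and a dominant dendrite toward the pia, and co-stain the receptor with neurogranin, requiring overlap. Until both checks are done, withhold even "putatively pyramidal."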